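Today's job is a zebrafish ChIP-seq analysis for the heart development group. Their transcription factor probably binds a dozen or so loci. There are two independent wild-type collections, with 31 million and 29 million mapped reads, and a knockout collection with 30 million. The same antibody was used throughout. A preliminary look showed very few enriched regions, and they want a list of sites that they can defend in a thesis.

I'll call each wild-type library against the knockout with all its reads, using MACS2 at the default q-value of 0.05. Before launching that, I only need to check duplication, set the zebrafish effective genome size and estimate fragment length by strand cross-correlation.

A factor with so few targets does make me think about depth. When a ChIP has roughly ten or more times the reads of its control, MACS2's scaling can lose real peaks, and calling random subsets near the control's depth is worthwhile. Here I have 31 and 29 million against 30 million. There is almost nothing to scale, and thinning these libraries would just weaken the evidence for faint sites.

The independent collections give me a proper test of reproducibility. I'll report sites supported by both, after looking at each beside the knockout track. A fraction of reads in peaks below 1% won't alarm me, because a dozen loci can hold very little of a library. Relative strand correlation will tell me more about whether the immunoprecipitation worked.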